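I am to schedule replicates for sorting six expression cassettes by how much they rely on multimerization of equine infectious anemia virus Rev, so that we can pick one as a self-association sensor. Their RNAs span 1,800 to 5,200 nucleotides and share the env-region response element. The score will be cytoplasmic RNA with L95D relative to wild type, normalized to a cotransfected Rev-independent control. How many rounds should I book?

Uneven transfection comes to mind first, but the cotransfected control takes care of that.

What bothers me is that every score trusts one perturbation to be selective. Functions lean on common parts, and when two fail together, the intended one looks more important than it is. Knocking down Sec22b to block one delivery route in dendritic cells can also deplete endosomes used in antigen presentation, so that route may be overrated.

L95D is known to disrupt nuclear localization besides self-association. All six scores would sit near background, however often I repeated them, and we might choose a sensor that barely responds to self-association.

So cloning comes before replicates. I will replace plain L95D with E109K, which localizes normally but can miss dependence, and with L95D carrying a C-terminal SV40 nuclear localization signal. One pilot will check nuclear staining and compare the shortest and longest cassettes. The shortest should stay active and the longest should drop, since dependence tends to increase with length. If so, I will book three independent rounds to start, scoring every cassette separately.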